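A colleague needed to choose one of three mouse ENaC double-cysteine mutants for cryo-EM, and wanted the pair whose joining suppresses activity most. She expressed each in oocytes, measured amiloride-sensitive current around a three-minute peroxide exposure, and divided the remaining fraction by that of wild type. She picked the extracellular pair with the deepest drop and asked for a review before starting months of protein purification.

The ranking is not yet safe to act on. Peroxide can remove a large share of current through one unpaired engineered cysteine, and dividing by wild type leaves that loss in the score. Her favorite may simply contain the most easily damaged thiol.

She should repeat the ranking on fresh oocytes with 1 µM copper sulfate for about 40 seconds, including wild type and both single mutants for every pair. This pulse can link cysteines without inhibiting controls. She should accept changes that are confined to the double mutant, remain after washing and reverse with 10 mM DTT for one minute. Experience with these conditions is limited to one pair, so each site needs its own check.

To reassess her peroxide scores, she should expose the singles to peroxide and then DTT. Any loss beyond wild type's that resists DTT signals a side reaction. With R as the fraction of current remaining, linking accounts for approximately 1 − R_double × R_wildtype/(R_single1 × R_single2).

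She should choose using the reagent that perturbs controls least, remembering that whole-cell inhibition also depends on how many channels become linked.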